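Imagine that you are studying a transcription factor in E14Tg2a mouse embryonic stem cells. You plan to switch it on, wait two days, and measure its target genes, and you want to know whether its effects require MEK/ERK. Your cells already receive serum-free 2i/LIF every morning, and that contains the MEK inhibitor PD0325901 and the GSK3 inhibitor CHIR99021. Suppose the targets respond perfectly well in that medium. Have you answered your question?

You haven't, and to see why, follow the dish through one day. You feed at nine. Until about one o'clock, phosphorylated ERK is undetectable. From around five, as you head home, it gradually returns. CHIR raises phospho-ERK even with PD in the dish, and more CHIR raises it further. Your two-day experiment includes two nights in which ERK can act.

Can the medium really change the answer? Think of NANOG repressing its own gene. That happens in 2i, but give the cells PD alone and it stops. Perhaps the recovering ERK sustains the repression in 2i, or perhaps CHIR allows it through a separate pathway such as β-catenin.

So here is what you do, and the first step matters most. Take CHIR out of the test. Use serum/LIF with one micromolar PD, which keeps phospho-ERK undetectable around the clock, and grow uninhibited serum/LIF cultures next to it. Give both at least two passages to settle.

Next, look for yourself, because what one lab sees here, another sometimes doesn't. Take lysates from those two media and your 2i, about two hours after feeding and again at twenty-four, or at the longest gap you ever leave. Probe phospho-ERK and total ERK on the same membrane. If the band returns under both inhibitor conditions, try more PD or feed more often, then run another blot.

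Now do the experiment, with the factor on and off in each medium. The media shift baseline expression, so every induced culture needs its own uninduced partner. If you think FGF drives the response, cross-check with two micromolar SU5402, or delete Fgf4 or Fgfr2, always without CHIR. Remember that those deletions need not eliminate phospho-ERK.

For our transcription factor, then, we move the test into serum/LIF with PD, and we write "ERK-independent" only if the targets respond while phospho-ERK stays down for both days.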